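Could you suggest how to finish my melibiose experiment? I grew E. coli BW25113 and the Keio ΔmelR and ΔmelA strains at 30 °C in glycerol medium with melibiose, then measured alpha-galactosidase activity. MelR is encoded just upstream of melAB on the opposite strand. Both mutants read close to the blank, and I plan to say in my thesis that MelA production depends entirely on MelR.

That sentence needs one check, because a deletion that strayed into melA or its promoter would give the same readings. Look up the primers used to construct ΔmelR and align their homology arms to BW25113. Everything between the arms is gone. Compare that span with the current positions of melA, its promoter and its activator binding sites.

If all are untouched, your interpretation is reasonable. If any is damaged, this strain cannot measure regulation, even with the cassette excised. Delete only an internal portion of melR, sequence both junctions, and measure again.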